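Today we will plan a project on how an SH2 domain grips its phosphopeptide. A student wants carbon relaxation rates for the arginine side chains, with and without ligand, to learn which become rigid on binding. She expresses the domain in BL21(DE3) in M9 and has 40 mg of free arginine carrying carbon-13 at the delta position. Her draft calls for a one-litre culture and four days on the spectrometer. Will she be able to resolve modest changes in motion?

That depends first on the flask. Relaxation rates come from fading peaks, so weak starting signals give uncertain rates, and recovering half the signal by averaging costs four times the time.

Her 40 mg/L looks sufficient if you total the arginine in new cells and trust feedback inhibition. But incorporation in ordinary E. coli traces an S-shaped curve, even in glucose and ammonium medium. It remains low at her dose and exceeds 85% at 80–120 mg/L. Spreading the label thinly loses disproportionate signal.

She should put all 40 mg into 400 mL at OD600 0.6, wait half an hour, and induce for three hours at 37 °C.

Not every lab sees the same response, so she must verify it. From carbon HSQC spectra, she takes each arginine Cδ–Hδ height relative to a concentrated unlabeled reference, divides by the corresponding mean methyl ratio, and multiplies by 0.011. Once the average indicates strong labeling, she can book the relaxation series.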